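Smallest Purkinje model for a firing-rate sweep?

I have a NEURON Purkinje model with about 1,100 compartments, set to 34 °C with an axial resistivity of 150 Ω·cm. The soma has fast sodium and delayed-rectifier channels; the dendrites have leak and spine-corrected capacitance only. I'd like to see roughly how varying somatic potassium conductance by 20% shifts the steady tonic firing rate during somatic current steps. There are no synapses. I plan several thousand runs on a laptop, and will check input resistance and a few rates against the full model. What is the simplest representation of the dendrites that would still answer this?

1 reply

With only leak and capacitance in the dendrites, your tree is a linear load on the soma. Anything presenting about the same input impedance over the relevant timescales will give about the same firing. Since you have no synapses and inject only at the soma, individual branches don't need representing.

The tempting extreme is to fold all that membrane into the soma. You could match input resistance that way, but Purkinje dendrites carry an enormous capacitance, especially with spines included, and at 150 Ω·cm only the nearer part charges during a spike. Lumping it makes the sodium current charge everything at once, which can blunt or abolish spikes. Some axial resistance has to stay.

Would one dendritic compartment behind a resistor do? Possibly, but charge enters the proximal tree during each spike, then spreads outward or returns against the afterhyperpolarization. That exchange helps set the next interval, and it competes with the very potassium current you're varying. One compartment has to compromise between the fast and slow parts of the load, whereas a short cable captures both at little extra cost.

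Over a long step, the dendrites also charge toward a new mean voltage, so the earliest intervals will differ from later ones. That settles within a few membrane time constants, and measuring steady firing already excludes it. You describe no calcium accumulation, pump or slow conductance that would keep the rate creeping afterward, so the reduction loses nothing there.

I'd keep the soma and its channels unchanged at 34 °C and attach one passive, unbranched cable of about five to nine segments. Preserve the total dendritic leak and spine-corrected capacitance, and adjust length and diameter to match the full model's passive somatic response to a brief pulse. I'm quite confident that will give the rough shift from a 20% conductance change, and your planned comparisons of input resistance and firing rates are enough validation. Several thousand runs should be comfortable on a laptop.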